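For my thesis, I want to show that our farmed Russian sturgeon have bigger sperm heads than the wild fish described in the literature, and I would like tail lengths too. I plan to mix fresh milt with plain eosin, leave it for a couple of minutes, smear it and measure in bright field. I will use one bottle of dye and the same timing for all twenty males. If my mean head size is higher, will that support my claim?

No, because your preparation can produce that difference by itself. Two minutes in eosin swells unfixed Russian sturgeon sperm heads. Using one bottle and one timing merely biases all twenty males upward. Dropping to five seconds avoids the swelling, but outlines are poor, and tails stay faint at either time. Standard Diff-Quik swells these heads too.

Switch to Spermac and use its entire procedure. Smears get 5 minutes in its fixative, 15 minutes drying in air at 37 °C, and then a minute each in A, B and C. Rinse under the tap after every stain and air-dry. Both heads and tails should then be easy to measure.

Also divide one milt sample among eosin, Spermac and an unstained, unactivated phase-contrast mount. Measure around 30 heads and tails per preparation on coded photographs. Heads above the unstained size suggest swelling, while heads below it suggest shrinkage, which fixation may cause to a slight degree.

Finally, read how the wild samples were prepared, and make your comparison only with values obtained in a comparable way.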